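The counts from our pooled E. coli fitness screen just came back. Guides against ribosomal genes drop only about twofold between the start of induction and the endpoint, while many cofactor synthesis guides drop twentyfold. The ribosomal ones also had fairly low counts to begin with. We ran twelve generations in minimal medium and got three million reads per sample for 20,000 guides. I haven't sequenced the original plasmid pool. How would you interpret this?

Most likely, the ribosomal guides were depleted before your first sample because dCas9 leaked during library outgrowth. Their twofold drop would then understate the fitness cost, since what remains is enriched for weak guides and escapers. The cofactor result makes sense, as those guides would cost little during any rich-medium outgrowth and become harmful in minimal medium.

I would check in this order:

1. Sequence the original plasmid pool. Normal ribosomal guide abundance there confirms loss after transformation. If they are already scarce, suspect synthesis or cloning bias, or selection in the cloning host if the plasmid also carries dCas9.
2. Compare starting counts by gene class. Low counts for other essentials, such as RNA polymerase and tRNA synthetases, support early selection, and you can check this today.
3. Look for a counting floor. You average 150 reads per guide, but one starting at ten cannot reliably show a twentyfold drop. Reanalyze guides with at least 30 starting reads, normalized to non-targeting controls.
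4. Retest three ribosomal guides in fresh cells. Strong inhibition on induction would suggest that the pool's survivors were escapers.

For a repeat, minimize outgrowth, keep dCas9 repressed (with glucose if it is under pBAD), and sample at roughly 0, 3, 6 and 12 generations. Meanwhile, treat the low-count ribosomal guides as unmeasured.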